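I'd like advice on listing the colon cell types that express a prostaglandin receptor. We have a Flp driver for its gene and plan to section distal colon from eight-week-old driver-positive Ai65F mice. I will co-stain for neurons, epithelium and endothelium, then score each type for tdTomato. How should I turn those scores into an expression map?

Add Ai65F mice lacking Flp, because many colonic vessels turn red without it, a consistent though unquantified imaging finding. Match reporter copy number and microscope settings, and include wild-type colon for autofluorescence. Credit your driver only with labeling absent from the Flp-free mice.

Then probe receptor transcripts in red and dark cells. With heterozygous TRPA1-FlpO, this reporter works well in intact vagal ganglia yet misses most agonist-responsive dorsal root ganglion neurons, and your driver's coverage is unknown.

If both groups have red vessels, omit vessels from the map unless the probe detects expression there.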